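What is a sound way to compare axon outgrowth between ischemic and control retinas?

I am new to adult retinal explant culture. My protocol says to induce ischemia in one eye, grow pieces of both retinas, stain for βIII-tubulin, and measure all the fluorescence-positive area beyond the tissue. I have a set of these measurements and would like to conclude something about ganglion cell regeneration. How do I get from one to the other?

First establish how much of that signal is axonal. βIII-tubulin also appears in some migrating Müller cells and astrocytes, and ischemia increases their migration. A larger area is therefore possible with unchanged axon growth.

Add GFAP and nuclear stains, and image the full border of size-matched explants. Working blind, count the narrow, uninterrupted, tubulin-positive fibers that pass a line 200 µm from the border, accepting only GFAP-negative ones. Where a fiber lies along a glial process, separate them by confocal sectioning, because blanket removal of GFAP pixels loses true axons. Average around five to eight attached explants for each retina and pair the eyes by animal. Give double-labeled cell counts and outlying GFAP area per unit explant area separately.

To assess your existing measurements, sort the signal into axonal, glial, and ambiguous categories. A convincing axonal difference persists whether or not you include the ambiguous category, and matches the counts. If you cannot restain, treat counts of traceable fibers as provisional and state that any added area could be axons, glia, or both.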